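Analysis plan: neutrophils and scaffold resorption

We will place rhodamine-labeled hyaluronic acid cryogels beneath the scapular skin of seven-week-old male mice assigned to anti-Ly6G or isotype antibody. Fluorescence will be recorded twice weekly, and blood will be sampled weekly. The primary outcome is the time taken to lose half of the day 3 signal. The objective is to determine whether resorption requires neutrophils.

Similar half-lives will not establish dispensability, because depletion can nearly clear blood while sparing some implant neutrophils. We will count cells in and around both groups' gels on day 1 and near the control half-life, including intracellular Ly6G staining.

If neutrophils persist, we will assess degradation in gp91phox-deficient mice against matched controls, and during recovery from irradiation with marrow rescue. Both manipulations affect macrophages, so neither will assign a lineage, and we will report the neutrophil role as unresolved. We will declare neutrophils dispensable only if an independent marker verifies their absence throughout normal resorption.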